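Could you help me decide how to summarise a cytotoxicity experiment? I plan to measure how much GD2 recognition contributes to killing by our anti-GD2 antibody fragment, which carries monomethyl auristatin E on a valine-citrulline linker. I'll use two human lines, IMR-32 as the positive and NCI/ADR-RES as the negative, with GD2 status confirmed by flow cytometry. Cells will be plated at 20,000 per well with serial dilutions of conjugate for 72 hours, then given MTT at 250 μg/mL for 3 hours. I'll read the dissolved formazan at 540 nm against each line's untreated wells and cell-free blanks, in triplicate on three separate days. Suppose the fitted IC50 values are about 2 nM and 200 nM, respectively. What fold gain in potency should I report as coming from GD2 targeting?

Dividing 200 nM by 2 nM gives 100-fold, and it is tempting to credit all of that to GD2. Doing so assumes that the two lines are equally sensitive to the payload once it is inside them.

That assumption fails for this pair. NCI/ADR-RES is a multidrug-resistant ovarian line with abundant P-glycoprotein, and the monomethyl auristatin E released from your linker is a good substrate for that pump. IMR-32, by contrast, is very sensitive to microtubule drugs. This difference pushes in the same direction as targeting and could plausibly reach tens of fold or more, enough to explain much or all of your ratio. Normalising to untreated wells and repeating on separate days will not remove it.

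Measure the GD2 contribution within IMR-32 instead. Compare your conjugate with a non-binding fragment carrying the same linker, payload and drug loading, and divide the control's IC50 by your conjugate's. A GD2-deficient derivative of IMR-32 would also provide a suitable comparison. Titrate free monomethyl auristatin E on both original lines to see how large their underlying sensitivity difference is.

You cannot report a fold gain from GD2 targeting with the present design. You can report that IMR-32 was about 100-fold more sensitive to the conjugate than NCI/ADR-RES, stating that the lines differ in both GD2 expression and drug efflux.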